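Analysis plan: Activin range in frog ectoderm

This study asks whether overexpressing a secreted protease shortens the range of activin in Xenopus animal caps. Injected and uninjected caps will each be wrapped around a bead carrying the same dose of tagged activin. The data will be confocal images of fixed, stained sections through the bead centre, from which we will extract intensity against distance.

Conventionally, beads are masked and gradients compared at one endpoint. However, altered tissue may deplete its bead, making protein that initially travelled well appear short-ranged.

We will therefore fix parallel caps at one, two and four hours and quantify a thin band just inside every bead's perimeter, using one unsaturated exposure and blank-bead subtraction. Bead signals will be compared first. Conclusions about range will rest on times when they match, with later depletion reported separately and never divided out. If no time matches, we will declare source and tissue effects unresolved.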